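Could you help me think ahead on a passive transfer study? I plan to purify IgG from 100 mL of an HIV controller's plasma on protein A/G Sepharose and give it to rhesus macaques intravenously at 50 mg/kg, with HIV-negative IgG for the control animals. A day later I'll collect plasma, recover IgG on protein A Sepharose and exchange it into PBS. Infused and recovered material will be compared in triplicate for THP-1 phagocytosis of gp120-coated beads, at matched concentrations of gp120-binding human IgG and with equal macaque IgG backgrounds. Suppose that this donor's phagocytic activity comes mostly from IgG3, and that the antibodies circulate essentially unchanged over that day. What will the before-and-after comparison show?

Let's follow the IgG3, since it carries most of the activity. We start with roughly a gram of total IgG in 100 mL of plasma, a few percent of it IgG3. Protein A/G captures all four human subclasses because its protein G domains bind IgG3. Acid elution could aggregate some antibody, but with prompt neutralization that should be minor. So the infused material contains the active fraction.

In the macaque, we dilute it into the animal's own IgG, and some moves into tissues. We are assuming it stays essentially unchanged, and matching the specific antibody concentration and macaque background takes care of dilution and competition for Fc receptors. Our day-one plasma therefore still holds active IgG3.

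Now we load that plasma onto protein A alone. Human IgG1, IgG2 and IgG4 bind, as does most macaque IgG. Most human IgG3, however, has arginine at position 435 where the others have histidine, and it runs into the flow-through. Some allotypes carry histidine and do bind, so this donor could be an exception, particularly with ancestry in which those alleles are common, but we shouldn't count on it.

Can matching gp120-binding human IgG rescue us? It only brings the remaining antibody, mostly IgG1, up to the same concentration. We would be comparing beads opsonized with and without the subclass that drives their uptake. Because IgG3 can be a small share of the binding antibody, recovery could even look good.

So we should expect markedly lower phagocytosis from the recovered material, falling toward the level of the donor's non-IgG3 antibodies. It would look like loss of function in the animal, although our column caused it. We should recover on protein A/G or protein G, and process infusate spiked into pre-infusion macaque plasma alongside. Measuring gp120-specific IgG3 in the load, flow-through and eluate will confirm retention. With that change, before and after should look about the same.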